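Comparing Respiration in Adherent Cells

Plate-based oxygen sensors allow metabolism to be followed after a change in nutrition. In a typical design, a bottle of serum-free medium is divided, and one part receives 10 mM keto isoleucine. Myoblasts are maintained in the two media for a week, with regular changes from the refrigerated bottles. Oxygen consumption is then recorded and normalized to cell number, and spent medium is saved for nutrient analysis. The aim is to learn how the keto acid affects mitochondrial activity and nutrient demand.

The usual approach assigns any difference to the additive because both media came from one bottle, but the additive can change the medium itself. At this dose, keto isoleucine may remove more than half the riboflavin before cells are exposed. Riboflavin supplies cofactors for the TCA cycle and respiration, so a shortage could pass for a direct mitochondrial effect. Thiamine is less of a concern, as it forms adducts at 37 °C without appreciable depletion.

The size of the loss is only roughly known, and its mechanism, speed and biological consequences are unsettled. It must therefore be measured locally.

1. Assay riboflavin in both completed media before feeding any wells. This is the essential step. With LC-MS, use a labeled internal standard or standard addition so that ion suppression is not read as loss. Measure the intact vitamin, since breakdown products may escape detection. Record pH, osmolality and keto acid concentration as well.
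2. Repeat the assay on the refrigerated bottles during the week, and on cell-free wells incubated for one feeding interval. Set storage limits from these results.
3. Where loss exceeds assay variability, try adding the keto acid immediately before each medium change and excluding light. Alternatively, replace the missing riboflavin or prepare a control that is equally low in it. These remedies are unproven, so confirm the resulting concentrations.
4. Calculate uptake for each interval as q = V × (Cstart − Cend − L)/(N × t). Here V is the medium volume, Cstart and Cend are that condition's own measured concentrations, L is the concentration lost without cells, N is the mean viable cell number, and t is the elapsed time. Substituting the control's starting value would inflate uptake from a depleted medium.
5. Repeat the respiration measurement with riboflavin restored. An effect that disappears points to the vitamin, while one that persists supports a role for the keto acid.

When both media retain equal riboflavin all week, no remedy is required.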